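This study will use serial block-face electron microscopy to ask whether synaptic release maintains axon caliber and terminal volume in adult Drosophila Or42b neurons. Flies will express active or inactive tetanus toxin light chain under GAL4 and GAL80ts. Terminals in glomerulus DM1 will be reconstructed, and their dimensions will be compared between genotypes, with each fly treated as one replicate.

Analysis will use flies aged about eight days after eclosion at 17°C, then induced at 27.5°C for about four days. Conventional prolonged induction at 30°C risks toxin injury, especially in young adults, which the inactive control cannot distinguish from silencing. Because these settings have limited support, GFP-labeled siblings will first be scored blind for axon beading, fragmentation and loss. Damage will prompt later, cooler or shorter induction. Raw dimensions will be compared at the lowest dose that blocks transmission, as confirmed by projection neuron imaging.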